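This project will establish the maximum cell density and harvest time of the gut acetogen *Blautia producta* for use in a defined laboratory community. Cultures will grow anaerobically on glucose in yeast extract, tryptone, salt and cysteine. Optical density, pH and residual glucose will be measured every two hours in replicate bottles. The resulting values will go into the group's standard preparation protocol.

We will calculate glucose consumption rates between samples before accepting any endpoint. A sustained plateau with glucose remaining will trigger nutrient testing before acidity is blamed, since metal-starved cultures can finish their sugar reproducibly.

Bottles from one preculture will receive 0, 5, 10 or 20 µM iron(II). Comparable YTF medium leaves *Clostridium ljungdahlii* iron-limited, roughly doubling batch time and forfeiting over a third of its biomass, but transfer to *Blautia* is uncertain. If iron fails, we will test other nutrients, then pH and products. Reported values will come from cultures whose consumption accelerates until glucose runs out.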